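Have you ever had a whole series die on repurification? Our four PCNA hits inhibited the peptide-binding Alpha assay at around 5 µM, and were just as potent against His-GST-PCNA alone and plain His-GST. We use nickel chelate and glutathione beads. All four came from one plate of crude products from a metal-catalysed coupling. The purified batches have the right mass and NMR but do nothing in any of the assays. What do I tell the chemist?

Tell the chemist that the activity almost certainly came from an impurity interfering with the assay, most likely residual metal from the coupling. It's a well-known way to lose a series. Equal potency against plain His-GST shows that the effect doesn't need PCNA, and the inactive purified batches show that the intended compounds weren't responsible. Metals can disturb His-tag capture on nickel beads or quench the Alpha signal, and routine NMR and LC-MS usually miss them.

I'd stop making analogues. If you want to establish the cause, particularly before screening more crude products, a few checks should do it:

- Titrate the catalyst, its ligand and a mock reaction without coupling partners against His-GST. Inhibition implicates the reaction components.
- Treat some crude material with a metal-scavenging resin and retest, checking by LC-MS that the product remains. This is easier to interpret than adding EDTA, which can strip nickel from the beads.
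- Send crude and purified samples for ICP-MS if you need direct evidence. If metal is low, test the other purification fractions for an organic by-product.

Ask the chemist to keep the remaining crudes, and flag other hits made by that route. In future, run the His-GST counterscreen alongside the primary and require activity from purified material before starting on analogues. It's also worth saying that the synthesis was fine, since they made the right compounds.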